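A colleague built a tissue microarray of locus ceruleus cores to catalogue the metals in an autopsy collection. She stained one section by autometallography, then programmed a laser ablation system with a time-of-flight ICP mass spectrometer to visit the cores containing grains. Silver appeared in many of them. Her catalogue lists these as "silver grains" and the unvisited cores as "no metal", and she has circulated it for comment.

The "no metal" entries need attention first. Skipping those cores seems reasonable because the stain can reveal far smaller amounts than the spectrometer. However, it develops only reactive inorganic deposits, while the plasma ionises an element whatever compound held it. An array layout and a different mass analyser leave that distinction intact. Something like half of the skipped cores, or more, could contain metal, with silver the likeliest. This figure comes from sparse evidence, and small cores may behave differently, so she should establish her own.

She should ablate every core on the next section, set thresholds from blanks and surrounding tissue, and disregard signal confined to punched edges. After blind scoring, each core should be entered as positive by both, stain only, map only or neither. Stain-only cores stay in the catalogue, as they may hold traces too small to map.

The "silver grains" entries are also premature, since silver can accompany grains seeded by another metal. She should strip silver from a further section with potassium cyanide, using the approved safety procedure, and develop it again. Lost grains support her label, while remaining grains suggest mercury or bismuth.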